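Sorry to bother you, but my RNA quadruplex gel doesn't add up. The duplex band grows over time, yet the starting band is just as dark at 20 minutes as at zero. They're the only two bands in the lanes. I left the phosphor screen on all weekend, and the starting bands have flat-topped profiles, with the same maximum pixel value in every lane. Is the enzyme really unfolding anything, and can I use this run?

The enzyme may well be working, but your starting bands are saturated. Flat tops with identical maximum values mean they exceeded the scanner's range, so they could lose plenty of RNA and look unchanged. You can't quantify that scan, but you can probably rescue the run.

1. If you still have the gel, erase the screen and expose it again for about an hour, then adjust from there. If the gel is gone, rescan the unerased screen at a lower detector voltage, since some signal survives the first read.
2. Check that the darkest band has a rounded profile below the pixel maximum. Changing display contrast won't undo saturation.
3. Subtract background and calculate duplex divided by the sum of both bands in each lane. The starting band should now fall as duplex rises, though only slightly if the long exposure made a little product look impressive.

Whether the enzyme is responsible depends on your controls, because the trap can capture RNA that opens spontaneously. Duplex should accumulate faster than it does without enzyme or without ATP, so add those lanes next time if they're missing.

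If you can't get another image, unsaturated duplex bands still show the shape of the time course, but you'll need a repeat for the percentage unfolded.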